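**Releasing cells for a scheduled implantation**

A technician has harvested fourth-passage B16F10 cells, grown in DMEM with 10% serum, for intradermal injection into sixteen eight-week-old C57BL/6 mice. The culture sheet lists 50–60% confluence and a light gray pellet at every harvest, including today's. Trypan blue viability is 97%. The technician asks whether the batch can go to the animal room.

1. Read the culture sheet, because viability can mislead when B16F10 has reached 80% confluence or more and blackened. These cells stayed sparse and pale, so that concern does not apply.
2. Release the batch on its viability, since 97% meets the 95% minimum.
3. Carry the suspension on ice and use it within an hour to preserve the live dose.
4. Give each mouse the usual 2 × 10^5 viable cells, and confirm that the bleb moves with the skin, which shows correct depth.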